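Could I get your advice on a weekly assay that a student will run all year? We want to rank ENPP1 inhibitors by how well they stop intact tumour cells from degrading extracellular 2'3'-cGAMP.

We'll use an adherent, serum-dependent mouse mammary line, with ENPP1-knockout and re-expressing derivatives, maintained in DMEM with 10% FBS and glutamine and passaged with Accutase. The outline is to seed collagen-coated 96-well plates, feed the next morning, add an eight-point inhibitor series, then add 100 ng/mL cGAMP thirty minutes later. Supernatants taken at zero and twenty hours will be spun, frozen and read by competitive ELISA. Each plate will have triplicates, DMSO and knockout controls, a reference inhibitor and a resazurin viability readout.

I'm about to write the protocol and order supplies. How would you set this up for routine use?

I start by asking what, besides the tumour cells, could remove cGAMP from these wells over twenty hours. Spontaneous hydrolysis should be slight. Cellular uptake is possible, but the cells occupy a tiny fraction of the well volume, and the knockout should reveal substantial ENPP1-independent loss. Accutase could trim surface proteins, although overnight recovery makes that a minor worry, and resazurin should flag gross toxicity.

The medium is harder to dismiss. As outlined, the morning feed presumably supplies fresh 10% FBS, and bovine serum contains soluble ENPP1 activity that degrades cGAMP. Your dose is only roughly 150 nM, so serum could consume much of it overnight. The inhibitors may block that enzyme too, making each curve a mixture of activity against soluble bovine and cellular mouse ENPP1.

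Would the controls cancel this? Knockout wells contain the same serum, so they might expose the loss, but subtracting them would not fix it. The serum contribution varies with compound and dose, and both enzymes draw on the same dwindling substrate. The reference inhibitor could look convincing by blocking both. A change of serum lot could then shift the rankings midway through the year.

Simply dropping serum risks stressing this dependent line, and I would not assume that routine heat inactivation removes all the activity. The medium therefore needs testing before you order in bulk.

I am fairly confident that serum activity is a real risk, though unsure of its size in your lot, so I would make two changes. First, keep normal growth medium, but rinse at the morning feed and switch to a validated assay medium, starting with the lowest tolerated concentration of one reserved, heat-treated FBS lot. Accept it only if cGAMP survives twenty hours without cells and the cells remain healthy, moving to a defined serum replacement otherwise. Second, include cell-free medium plus cGAMP at both time points on every plate, with a rough acceptance threshold of 85 to 90 percent recovery.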